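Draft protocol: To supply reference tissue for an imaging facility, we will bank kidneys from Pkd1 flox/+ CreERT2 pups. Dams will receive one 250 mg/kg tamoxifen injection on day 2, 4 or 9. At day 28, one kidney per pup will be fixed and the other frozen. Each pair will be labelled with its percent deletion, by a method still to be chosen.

Comments: One method must cover animals treated at three stages. Responses can change during development out of all proportion to body size, so establish the range before picking the assay.

Here, expect measured deletion near 30%, 8% and 1-2% respectively, a decline with no established cause. Comparing copies inside and outside the floxed region would put mere noise on the day 9 labels, and retained circles of excised DNA could make any label too low. I suggest the following.

1. Pilot all three days at Pkd1 itself, sampling several litters.
2. Calibrate a droplet PCR assay for the recombined junction, and use it at every age.
3. Load about 100 ng per 25 µL. For day 9, assume 1% or less and merge wells to reach 100 positives.
4. Include day 2 and uninduced DNA in each run, and label anything within background as an upper bound.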